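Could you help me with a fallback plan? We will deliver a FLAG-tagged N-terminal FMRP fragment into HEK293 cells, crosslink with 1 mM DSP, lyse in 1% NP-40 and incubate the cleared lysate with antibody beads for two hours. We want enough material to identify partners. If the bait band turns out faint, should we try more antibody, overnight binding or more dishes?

Before your beads meet the sample, you have already divided it and thrown one part away. Whenever the target is concentrated in the rejected part, totals come out low and the survivors are atypical. Anatomists meet this when dissection trims the sparsely populated rim from a retina: even flawless counting then gives too few cells, at too high a density.

Your trimmed rim is the clearing pellet, though it could hold far more of the target. FMRP associates with itself and with ribosomes, and DSP probably joins these assemblies into networks that sediment. You would blame the antibody for missing bait that never reached it, and extra dishes would only supply more of the same unrepresentative remainder.

Try about a hundredfold less DSP first. This fragment is largely insoluble at 0.5–1 mM and stays soluble at 1–10 µM, so dropping to a half or a quarter is unlikely to help. Treat washed cells in PBS with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM for 30 minutes at room temperature, then quench in 20 mM Tris, pH 7.5, for 15 minutes. Run equal cell equivalents of pellet and supernatant on a reducing blot, and choose the highest dose before either the fragment or endogenous FMRP shifts toward the pellet. If you can afford only one attempt, use 10 µM.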